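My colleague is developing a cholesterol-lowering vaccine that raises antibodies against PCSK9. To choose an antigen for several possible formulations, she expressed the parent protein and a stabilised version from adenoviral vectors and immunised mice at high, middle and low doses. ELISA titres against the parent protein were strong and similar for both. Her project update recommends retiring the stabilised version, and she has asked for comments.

Retirement is premature. A powerful vector can conceal an antigen's advantage, perhaps because even at low doses each transduced cell produces more than enough. Evidence for this is limited, so test it with PCSK9. Give about ten mice per group 5 µg of either protein in squalene emulsion, after a pilot confirms detectable parent titres clearly below the adenoviral ones. Estimate the titre ratio against the parent protein, with a confidence interval. Retain the stabilised version if it wins repeatedly, folds correctly and holds up in the final formulation. Retire it if the interval rules out a meaningful benefit.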